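A hurried reader of fecal NMR spectra takes a larger integral to mean more metabolite. But beneath the sharp peaks may lie a broad, variable background, probably from leftover macromolecules. It is integrated too, so groups with equal concentrations can appear different.

Spore researchers risk the opposite mistake. They estimate dipicolinic acid from the ultraviolet absorbance of a boiled extract, where unidentified substances can absorb enough to make a severely deficient mutant look normal. A specimen's own background can thus either invent a difference or conceal one.

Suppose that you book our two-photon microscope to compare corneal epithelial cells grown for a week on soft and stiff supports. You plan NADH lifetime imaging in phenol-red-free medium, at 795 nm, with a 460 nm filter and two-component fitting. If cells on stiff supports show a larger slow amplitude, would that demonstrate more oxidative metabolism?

That inference gives one molecule sole ownership of a detection window, although anything else registering there is added to it. Your filter is the integration window, and keratin is the likely background. In epidermal keratinocytes, even undifferentiated ones, it overlaps NADH spectrally and spatially, and its 1.5 ns decay is accepted as bound NADH by well-fitting models. Corneal cells are also keratin-rich, so we suspect, without knowing the size of the effect, that extra keratin could produce your result.

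We recommend 720–750 nm excitation, because interference in keratinocytes increases abruptly from about 780 nm. Before interpreting amplitudes, measure your cells and fibroblasts across 725–810 nm, alongside NADH, keratin and mixed solutions. A drift toward 1.5 ns in your cells but not fibroblasts would implicate keratin. Immunoblot keratins from both supports and, if practical, silence an abundant one with a non-targeting control. These checks provide nothing that you can subtract, so report the free-to-bound ratio as apparent.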